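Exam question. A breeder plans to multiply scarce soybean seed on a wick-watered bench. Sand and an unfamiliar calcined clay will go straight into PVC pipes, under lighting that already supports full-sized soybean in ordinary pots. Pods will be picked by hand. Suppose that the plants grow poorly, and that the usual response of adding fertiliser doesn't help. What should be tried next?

Model answer. Dim light is the natural suspect, but the same lighting grows full-sized plants in pots.

The troubleshooting so far considers only what is supplied, and takes the apparatus to be harmless. If a construction material is responsible for poor growth, increasing the supplies may never solve it.

Two materials are in question. Bare PVC has given stunted, shallow-rooted soybean in this system, through an unknown cause, and calcined clays differ in whether plants stay healthy in them. Resowing the same columns risks wasting more irreplaceable seed.

The breeder should rebuild with a polyethylene sleeve in each pipe, even though only pods are wanted, leaving the base open for contact between mix and mesh. Using expendable seed, she should then grow plants to maturity in this clay and in an alternative. Necrotic spots or early death should disqualify a product, regardless of its wicking. If lined plants in a sound clay remain small, she should measure surface moisture and consider shorter columns.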